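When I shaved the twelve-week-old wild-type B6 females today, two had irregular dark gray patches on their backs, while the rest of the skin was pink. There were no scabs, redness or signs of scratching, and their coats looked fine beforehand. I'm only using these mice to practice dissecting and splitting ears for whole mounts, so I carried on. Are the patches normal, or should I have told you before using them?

Those patches are normal, and you were fine to carry on. They're areas where the hair follicles have entered anagen, the growth phase. In B6 back skin, pigment is made in growing follicles, so the skin looks gray or black there and pink where they're resting. The first hair cycles are fairly synchronized, but by around twelve weeks growth starts to occur in irregular islands that you only see after shaving.

It makes no difference to your ear practice, and there was nothing to report. What would be worth mentioning is scabbing, ulceration, persistent scratching, a lump or hair loss before shaving, particularly as B6 mice are prone to ulcerative dermatitis.

If you later use back skin for an experiment, note any patches, because anagen changes skin thickness, vessels and innervation. Mice around seven to eight weeks old usually give you uniformly pink skin.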